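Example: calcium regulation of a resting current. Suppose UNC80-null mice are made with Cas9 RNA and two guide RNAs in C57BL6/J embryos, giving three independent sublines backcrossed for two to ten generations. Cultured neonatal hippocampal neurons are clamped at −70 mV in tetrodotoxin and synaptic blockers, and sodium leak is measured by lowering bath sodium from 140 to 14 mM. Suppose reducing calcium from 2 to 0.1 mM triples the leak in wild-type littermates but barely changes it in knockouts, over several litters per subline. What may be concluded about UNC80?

At −70 mV, lowering sodium from 140 to 14 mM removes about nine tenths of the inward sodium flux, so the difference current captures most of the leak at either calcium concentration. As a rough estimate, a resting leak of 10 to 20 pA would rise to 30 to 60 pA in wild-type cells, against a measurement uncertainty of a few picoamperes. Even with 20 megohms of series resistance, the voltage error is only about 1 mV, so the clamp does not limit the response.

An unintended Cas9 mutation could in principle cause the defect. An unlinked mutation has a one in two chance of being passed on at each backcross, leaving roughly 25% after two generations and 0.1% after ten, and it would segregate independently of UNC80 among littermates. A linked mutation would persist longer, but it would have to arise in all three independent sublines and affect this particular current. That is very unlikely, even with shared guides.

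Low calcium can also loosen seals or open other cation conductances. To explain the result, these would have to add tens of picoamperes in wild-type cells while sparing knockouts in the same solutions. The nearly flat knockout response shows that their contribution is small.

A floor effect deserves more weight. UNC80 supports the function of the NALCN channel complex, so knockouts may have little of this current left to regulate. If only a few picoamperes of unrelated leak remain, calcium would barely affect it. This limits the mechanistic interpretation, but the missing increase would still be a real consequence of losing UNC80.

It may be concluded that UNC80 is required for the increase in sodium leak produced by lowering extracellular calcium in these neurons, consistent with its role in the NALCN complex. The result does not show that UNC80 senses calcium itself. Comparing absolute leak at 2 mM calcium would help distinguish loss of regulation from loss of the functional channel.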